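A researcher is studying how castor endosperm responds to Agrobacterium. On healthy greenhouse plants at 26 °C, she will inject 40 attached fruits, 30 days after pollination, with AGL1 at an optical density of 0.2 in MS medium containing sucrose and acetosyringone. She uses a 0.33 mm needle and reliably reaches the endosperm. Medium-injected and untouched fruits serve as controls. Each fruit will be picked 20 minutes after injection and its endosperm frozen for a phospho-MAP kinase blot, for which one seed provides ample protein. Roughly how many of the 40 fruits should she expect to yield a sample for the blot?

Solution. The expected yield is the 40 injected fruits multiplied by the fraction still available at picking, the fraction with endosperm successfully reached, and the fraction providing enough protein. Each can be estimated from the conditions given.

Start with survival on the plant. Puncturing a developing fruit and introducing bacteria can cause browning, seed abortion or fruit drop, which would matter in an expression experiment lasting several days. Those outcomes require hours to days of tissue deterioration or abscission zone activity. Here the fruit is picked after 20 minutes, and a 0.33 mm puncture will not mechanically detach or destroy it. Neither the bacteria nor the sucrose medium can cause appreciable decay in that interval, so this fraction is essentially one.

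Next consider access and quantity. At 30 days after pollination, castor seeds on healthy plants should have developing endosperm, and she is stated to reach it reliably. One seed gives ample protein, so there is no need to pool fruits. A capsule normally holds three seeds, and she simply takes one she injected. An occasional empty seed or dissection slip could cost a sample, but nothing suggests a systematic loss. The oil in the tissue may leave a fat layer during extraction, which is routinely separated and does not prevent a blot.

Finally, distinguish obtaining a sample from detecting a response. MAP kinase phosphorylation can rise within minutes and does not depend on DNA transfer, so transformation efficiency does not enter the calculation. The needle wound may activate the same kinases and obscure part of the bacterial effect, which is what the medium-injected controls are there to assess. A weak or wound-dominated signal would still come from a usable sample.

With every factor at or very near one, she should expect about 40 samples from the 40 fruits, perhaps losing one or two to handling. This estimate can be held with high confidence, and she can proceed as planned.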